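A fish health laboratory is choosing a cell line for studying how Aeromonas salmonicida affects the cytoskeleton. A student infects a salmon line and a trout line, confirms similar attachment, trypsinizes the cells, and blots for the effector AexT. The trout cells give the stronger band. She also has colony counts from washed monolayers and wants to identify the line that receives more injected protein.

Most people would first divide each band by its colony count.

**1. Why does that fail to measure injection?**
The count combines attached and internalized bacteria, while the band includes AexT carried or secreted by those inside, beyond trypsin's reach. Despite similar attachment, one line may engulf several times more.

**2. What should she measure?**
She should infect slides under the blot's conditions and include an earlier sample, before rounding. She labels bacteria on unpermeabilized cells red, then fixes, permeabilizes, and labels all bacteria green. Green-only bacteria are internal. From about 150 cells per condition across independent infections, she calculates trout-to-salmon ratios for internal and external bacteria per cell and compares them with the band ratio.

**3. What may she conclude?**
If the band ratio resembles the internal ratio, she should report more cell-associated AexT alongside more uptake. That neither excludes extra injection nor reveals how much AexT remains inside bacteria. Similar or negligible uptake leaves injection a reasonable explanation. Evidence that bands track uptake is limited and correlative, so she should check whether equalizing uptake equalizes her bands.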